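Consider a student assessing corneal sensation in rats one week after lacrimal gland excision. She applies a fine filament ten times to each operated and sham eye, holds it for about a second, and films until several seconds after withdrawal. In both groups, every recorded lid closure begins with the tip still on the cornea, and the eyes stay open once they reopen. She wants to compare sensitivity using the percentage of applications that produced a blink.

An overall blink count can mislead when tear-deficient eyes blink on filament release, because those blinks can conceal or reverse a reduced response during pressure. Here, every closure starts during contact and no new one follows withdrawal. Her overall count is therefore already the pressure count.

She should proceed as planned, calculating 100 × applications with a blink / valid applications for each eye and comparing operated with sham eyes. The usual checks apply: controls should respond about half the time, and equally long unstimulated intervals provide the spontaneous baseline.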